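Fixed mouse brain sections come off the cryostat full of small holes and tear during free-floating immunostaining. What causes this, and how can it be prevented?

The likeliest cause is ice crystal damage from incomplete cryoprotection or slow freezing. The crystals leave a Swiss cheese pattern, and the weakened sections then tear during washes. In order of likelihood, I would fix these:

- Cryoprotection may be incomplete. Move fixed brains through 15% and then 30% sucrose in PBS at 4°C until they sink, usually one day and two to three days respectively.
- Freezing may be too slow. Blot off the sucrose, embed in OCT, and freeze in isopentane chilled on dry ice to about -45°C, or in powdered dry ice. Store sealed at -80°C, and never freeze in the cryostat or let blocks thaw.
- Fixation may be weak. Perfuse with PBS until the liver clears, follow with 30 to 50 mL of fresh 4% paraformaldehyde at about 5 mL/min, and postfix overnight at 4°C.
- Cutting or handling may add tears. Equilibrate the block for 30 minutes at about -20°C and cut at 40 µm with a fresh blade. Use a soft brush or mesh inserts, rock gently, and keep Triton at 0.1 to 0.3%.

To tell these apart, mount a section straight off the blade and examine it. Irregular holes throughout point to ice, while smooth, round spaces following vessels suggest excessive perfusion pressure. Scratches along the cutting direction implicate the blade, and cracks parallel to its edge suggest a block that is too cold. Soft, pink brains indicate poor perfusion.

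Existing holes cannot be repaired, but you can often salvage the sections by drying them onto charged slides and staining them there. Another 10 to 15 minutes in paraformaldehyde helps fragile tissue, if your antigen tolerates it.

Try the revised protocol on one spare brain before committing the cohort. If holes persist, cut another on a vibratome at 50 µm, which avoids freezing altogether and gives you a fallback.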